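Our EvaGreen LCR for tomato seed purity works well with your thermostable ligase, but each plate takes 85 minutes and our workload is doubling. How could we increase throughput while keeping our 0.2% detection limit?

I'd shorten the programme first. Stop a few cycles after the 0.2% standard and negative control have crossed, and reserve melt curves for questionable plates. Cut the fluorescence read hold to the shortest your instrument reads reliably. This may also lower background, as false ligation probably continues even above the probes' melting temperatures. Then try 5 to 10 seconds of denaturation and a ligation hold about a third shorter, keeping the ligation temperature unchanged. Avoid compensating with extra ligase, which can raise background.

Compare old and new programmes using about 20 replicates each of pure and 0.2% material, requiring at least 19 detections and no loss of separation from the negatives.

That alone may not double capacity, so prepare the next plate during each run and consider 384 wells if your instrument allows, keeping DNA input per well constant. Recheck the detection limit if that needs a longer read. If most lots pass, screening in duplicate and fully quantifying only suspect lots can also save wells.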